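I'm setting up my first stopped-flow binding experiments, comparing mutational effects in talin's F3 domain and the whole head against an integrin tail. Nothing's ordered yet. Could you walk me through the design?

I'd pilot wild-type F3 and head before ordering mutants, because talin binds many integrin tails weakly and exchange may be too fast for stopped flow.

1. Order one tail containing both the membrane-proximal region and the first talin-binding motif, unlabeled and with an environment-sensitive dye outside those contacts. Beta1D binds relatively tightly, especially to talin2, if you can choose.

2. Prepare roughly 10 to 20 mg of each protein, gel filtered into 20 mM HEPES pH 7.4, 150 mM NaCl and 0.5 mM TCEP.

3. Measure equilibrium affinity and signal change, checking the dye by competition.

4. At 10 °C, mix about 0.5 µM peptide with six to eight protein concentrations in at least tenfold excess, remembering that mixing halves them. Average five shots each and include buffer blanks.

5. Fit exponentials and plot observed rate against concentration. For simple binding, the slope is kon and the intercept koff. Confirm koff with an unlabeled chase, and check koff/kon against Kd.

6. Make identical, mild mutations in both constructs and compare each with its own wild type.

With a 1 to 2 ms dead time, rates above about 500 per second become difficult, and mutants will often be faster. If wild type is already near that limit, use equilibrium polarization, or NMR for very weak F3 binding.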